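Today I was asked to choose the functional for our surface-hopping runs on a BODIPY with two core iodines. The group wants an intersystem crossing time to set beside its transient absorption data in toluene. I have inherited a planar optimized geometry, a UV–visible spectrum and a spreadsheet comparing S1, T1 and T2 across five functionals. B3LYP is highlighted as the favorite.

What would actually flip the spin? Large spin–orbit coupling needs a change between perpendicular p orbitals on one iodine. The spreadsheet's ππ* states offer almost none of that. Their real partners are the iodine lone-pair nπ* states, perhaps 2 eV further up. Those involve charge transfer, so I should expect B3LYP to sink them by upwards of 1 eV. Half the gap means about four times the mixing.

So the spreadsheet needs more rows. I will request ten singlets and ten triplets from ADC(2), and more if I cannot find both iodines' nπ* states and the lowest C–I σ* states. Then I will rerun the functionals, including M06-2X and Tamm–Dancoff BHLYP, with an identical triple-zeta basis and pseudopotential, aligning rows by orbital character. Nearly degenerate singlet–triplet pairs will help me spot nπ* states.

Anything that badly undershoots the new rows is out, even if the winner overshoots S1 by 0.4 eV. The trajectories must carry the strongly coupled upper states too. I cannot say how much the crossing time depends on this choice without running two functionals.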